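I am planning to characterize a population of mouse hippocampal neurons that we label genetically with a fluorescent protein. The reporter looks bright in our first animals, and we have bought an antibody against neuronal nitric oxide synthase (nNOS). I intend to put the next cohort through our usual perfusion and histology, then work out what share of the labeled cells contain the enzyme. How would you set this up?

Change the fixative first. Routine 4% paraformaldehyde (PFA) can conceal nNOS in roughly half the cells that would otherwise stain, and merely shortening the exposure may not help. Fix briefly in 1% PFA in 0.1 M phosphate buffer, pH 7.4, with no 4% perfusion beforehand. Pilot the shortest time that preserves structure and reporter. The evidence is limited, so stain some 4% tissue alongside to check your antibody.

Per animal, report 100 × double-positive somata / all reporter-positive somata. Treat this as a minimum, since some neurons stain only in their processes.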